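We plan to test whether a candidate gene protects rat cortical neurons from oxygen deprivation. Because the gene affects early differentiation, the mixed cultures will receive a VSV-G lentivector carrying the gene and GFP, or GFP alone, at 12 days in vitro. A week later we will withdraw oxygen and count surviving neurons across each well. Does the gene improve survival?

Whole-well survival pools transduced and untransduced neurons. Established cultures transduce incompletely, so vector alone can dilute real protection. Adding hyaluronidase recruits more neurons.

1. Prepare bovine testicular hyaluronidase (Type I-S) fresh, since this preparation is known to work.
2. Give sister wells your usual vector dose with 0, 10 or 30 U/mL for at least two days. These concentrations alone cause no detectable extra death. Go no higher, as 100 U/mL kills cells in younger cultures.
3. Score death three days after addition to catch toxicity.
4. At seven days, count surviving neurons and their GFP-positive fraction, so that cell loss cannot pass for better delivery.
5. Then deprive GFP-only wells of oxygen at each concentration, because altered vulnerability would confound the protection test.

Is this sure to work? No. Expect better delivery, but whether treated neurons keep their normal physiology is an open question.

Give both groups the lowest concentration that usefully raises transduction. Leave the enzyme out if it adds nothing, costs neurons or changes the controls' response to deprivation.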